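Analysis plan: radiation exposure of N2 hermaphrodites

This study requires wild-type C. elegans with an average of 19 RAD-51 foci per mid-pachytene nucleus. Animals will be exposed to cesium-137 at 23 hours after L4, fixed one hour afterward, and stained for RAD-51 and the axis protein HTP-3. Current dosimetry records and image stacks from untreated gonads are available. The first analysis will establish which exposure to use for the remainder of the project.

The provisional dose will be (19 − 5) / 0.7, or 20 Gy. This reflects an expected gain of about 0.7 foci per Gy, with totals near 12 at 10 Gy and 25 at 30 Gy. We will not convert from standard break yields, which overstate induced foci about threefold and would suggest less than 10 Gy.

Because agreement between laboratories is mixed, we will test this response at 0, 10, 20, 30 and 45 Gy. Each group will contain at least six gonads drawn from two biological replicates. Scorers will count mid-pachytene nuclei in deconvolved stacks with 0.2 micrometer spacing and reject apoptotic nuclei. Tracks will be scored as length divided by mean single-focus diameter.

The working dose will be interpolated from these means and accepted after confirmation in a separate batch. We will favor 30 Gy or less, since 60 Gy or more shifts foci toward chromosome centers, and will check that roughly 80% remain in the outer thirds of traced axes. Counts will not be interpreted as break numbers.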